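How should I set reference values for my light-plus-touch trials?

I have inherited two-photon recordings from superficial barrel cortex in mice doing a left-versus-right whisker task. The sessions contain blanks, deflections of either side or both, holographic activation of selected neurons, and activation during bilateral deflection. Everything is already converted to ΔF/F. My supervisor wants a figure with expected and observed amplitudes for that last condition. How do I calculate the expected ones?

Best answer: Sort the targets by how they respond to touch first. Whisker input recruits inhibition, but the net loss lands on untuned and oppositely tuned neurons. Well-driven neurons reach approximately the sum of their separate responses. Adding everywhere therefore predicts too much for most cells, and discounting everywhere predicts too little for the driven ones.

1. Set aside trials for classification. Find each cell's side preference from the area under the ROC curve (AUC) for contralateral versus ipsilateral deflection.

2. Compute another AUC for deflection versus blank, and convert it to a responsiveness score, 2 × AUC − 1. Form well-driven contralateral, ipsilateral and untuned groups. The first will probably be small.

3. Within each group and session, average the responses to light alone (P), bilateral touch alone (S) and both together (C).

4. Use P + S as the expectation for the well-driven contralateral group. If P were 0.45 and S were 0.18, you would plot 0.63.

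5. Use P + S − D for the remaining groups, with D initially 0.1 ΔF/F. With the same P and no touch response, you would plot 0.35.

6. Measure your own D as P + S − C. If you use it to update the expectations, test them on held-out trials.

7. Plot D against the responsiveness score. It should be substantial around or below zero and fade at high scores.

8. Across sessions, plot C − P against the touch response of responsive, non-targeted neurons. Stronger network responses should go with more suppression. Take their response from touch-only trials, since photostimulation can reduce it by about a fifth.

The evidence for 0.1 is narrow, so rely on step 6 if your indicator, power or timing is unusual. D may also vary with P. Finally, additive fluorescence does not show that spikes add linearly or that a cell receives no inhibition.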